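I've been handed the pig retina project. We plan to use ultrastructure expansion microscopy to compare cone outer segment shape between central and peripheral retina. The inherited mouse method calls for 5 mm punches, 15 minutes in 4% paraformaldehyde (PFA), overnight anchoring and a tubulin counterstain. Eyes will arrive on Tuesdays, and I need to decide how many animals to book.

Before counting animals, I notice that my endpoint is the shape of something fragile, and its preservation rests on a time chosen for another animal. A lightly secured structure may deform during processing while tougher ones nearby stay convincing. Replication would just repeat that deformation.

Dog retina behaves this way. After 15 minutes its outer segments swell unevenly and break, probably because the membrane stacks aren't stabilized enough, yet its cilia look normal. For pig I have only a suspicion. If it holds, I could mistake damage for a regional difference, or book extra animals to overcome scatter of my own making.

In dog, the better schedule is 4% PFA for 3 hours followed by 2% PFA for 24 hours, with no detectable loss of expansion or change in ciliary protein localization. So my first delivery goes to a pilot, with one eyecup from each pig on each schedule and both denatured for 90 minutes at 95°C. I'll compare rhodopsin and cone arrestin staining with unexpanded sections, and separately check for roughly fourfold expansion. Then I'll estimate animal numbers from whichever schedule keeps the cones intact.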